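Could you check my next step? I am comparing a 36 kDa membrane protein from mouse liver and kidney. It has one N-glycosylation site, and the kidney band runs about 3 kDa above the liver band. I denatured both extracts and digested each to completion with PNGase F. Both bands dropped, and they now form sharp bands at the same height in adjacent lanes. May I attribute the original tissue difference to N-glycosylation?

Yes, that is the appropriate reading. Extra care is needed when an Endo H product serves as a supposedly bare reference. Endo H leaves a GlcNAc on the protein, and even that 0.2 kDa can hold a small membrane protein visibly above its PNGase F product.

You used PNGase F on both tissues, and both proteins responded. It removes the whole glycan, so neither product has that leftover sugar. Both also undergo the same conversion of asparagine to aspartate. Your comparison is therefore between equivalently treated products, and it needs no calibration for single-sugar resolution.

Go ahead with the usual figure. Run untreated liver and kidney together, followed by the two digests, at similar band intensities. Incubate the untreated portions in the same buffer without enzyme, and repeat with independent tissue preparations.

Report that removing N-glycans abolishes the detectable mobility difference. Describe the 3 kDa as an apparent shift, because migration does not give an exact glycan mass or tell you which sugars differ.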